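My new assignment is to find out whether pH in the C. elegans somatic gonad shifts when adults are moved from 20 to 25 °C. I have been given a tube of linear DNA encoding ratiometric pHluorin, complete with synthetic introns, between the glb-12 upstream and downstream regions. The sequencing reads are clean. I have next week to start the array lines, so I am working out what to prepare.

The usual first move would be to inject this with just a marker. But these flanks need native glb-12 introns to work in the somatic gonad, and my synthetic ones cannot stand in for them.

I can avoid recloning by amplifying three short genomic pieces, spanning the first intron, the middle two and the fourth. I will purify them and co-inject each at 2–6 ng/µL with pHluorin at 50 ng/µL and the marker. How much this helps is unmeasured, so I will compare gonadal fluorescence with and without them before recording pH.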